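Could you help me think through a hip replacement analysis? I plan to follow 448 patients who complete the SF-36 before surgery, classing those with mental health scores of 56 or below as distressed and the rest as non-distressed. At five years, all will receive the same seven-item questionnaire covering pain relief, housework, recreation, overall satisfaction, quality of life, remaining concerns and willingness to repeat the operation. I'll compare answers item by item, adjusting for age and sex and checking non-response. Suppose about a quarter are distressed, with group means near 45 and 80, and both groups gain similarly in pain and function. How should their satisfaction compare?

Satisfaction after hip replacement depends largely on relief of pain and recovery of activity. The improvement is usually large, and here it is similar in both groups, so both have much the same reason to judge the operation worthwhile.

The threshold of 56 could matter, since another cut-off would reassign borderline patients. To change the conclusion, however, those patients would need to be numerous and markedly different in satisfaction from their neighbours on the scale. With group means about 35 points apart, moving the boundary a few points would preserve the basic contrast. Analysing the score continuously would be an easy confirmation, but is unlikely to alter the finding.

Equal gains also need not mean equal final health. Distressed patients often start with worse pain and function, and may finish slightly worse or view the same result less favourably. That could affect remaining concerns or recreation. To produce a broad satisfaction gap, it would have to outweigh the substantial benefit of replacing a painful hip. Most of these questions concern that benefit, and some preoperative distress is itself caused by pain and disability and eases after surgery.

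Satisfaction should therefore be high and broadly similar in the two groups, particularly for pain relief, overall satisfaction and willingness to repeat the operation. Any shortfall among distressed patients is likely to be small. With about 112 distressed and 336 non-distressed patients, and satisfaction assumed to be near 90%, the 95% confidence interval for a difference would be roughly six or seven percentage points either way before losses to follow-up. The expected result would support the conclusion that preoperative distress does not substantially reduce five-year satisfaction, while leaving room for a difference of a few points.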